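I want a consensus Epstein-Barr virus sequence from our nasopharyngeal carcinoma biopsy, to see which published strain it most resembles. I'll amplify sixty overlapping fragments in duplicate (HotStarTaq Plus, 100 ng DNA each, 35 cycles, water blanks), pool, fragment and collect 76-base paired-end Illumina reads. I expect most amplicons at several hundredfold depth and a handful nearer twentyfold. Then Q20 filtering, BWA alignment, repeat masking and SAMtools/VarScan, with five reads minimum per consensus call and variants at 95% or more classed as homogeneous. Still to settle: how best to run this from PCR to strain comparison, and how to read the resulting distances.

The twentyfold amplicons stand out, since errors at low depth might seem to add false differences. However, a homogeneous call there needs 19 of 20 reads to agree, and Q20 bases are wrong at most about 1% of the time, so random errors will essentially never qualify. Systematic misalignment arises mainly in the masked repeats and would not be cured by depth. These amplicons can stay in.

Check products and blanks on a gel, combine duplicates, purify and pool equimolarly. After sequencing, quality filter, align, trim primer sequences and mask repeats. Call the consensus, writing N below five reads and listing mixed sites separately. Align it with the published genomes, count substitutions over positions called in every sequence, and build a bootstrapped tree. Assign type 1 or 2 from EBNA2 and EBNA3.

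Read the distances as real strain divergence. The smallest identifies the closest published strain, with near ties reported as ties. Because EBV recombines, a sliding-window comparison will show whether that resemblance holds along the genome.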